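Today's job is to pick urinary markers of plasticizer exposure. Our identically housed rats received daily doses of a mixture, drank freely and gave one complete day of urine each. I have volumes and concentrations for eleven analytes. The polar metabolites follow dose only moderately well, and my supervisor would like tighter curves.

I am tempted to convert to amounts, but most of these fits could get worse. Daylong collection probably smooths out much of the dilution, and volume carries its own error. Even polar metabolites may gain just a few hundredths in R², or slip, so their scatter may lie elsewhere. Evidence is limited, so for each analyte I will regress log concentration on log volume, both centered within dose groups. I will keep concentration unless that slope is below −0.5 and bootstrapping rats within groups shows a convincing R² gain for concentration times volume.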